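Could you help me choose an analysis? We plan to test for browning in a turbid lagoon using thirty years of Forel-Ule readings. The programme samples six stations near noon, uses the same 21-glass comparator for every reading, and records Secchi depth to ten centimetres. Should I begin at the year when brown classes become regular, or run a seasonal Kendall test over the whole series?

A late arrival of high values can reflect a change in what the equipment can register, because anything above an instrument's limit is recorded too low or lost. With water colour, the concern is that older surveys may have used the Forel set (1-11) without the Ule set (12-21). Adding the second would mimic browning, which is why turbid years lacking classes of 12 or more are sometimes excluded.

For that to happen, there must be a period when observers had no brown standards. Yours have all 21 in front of them at every reading. If brown classes are scarce early on, a missing set can't be the reason, and trimming those years could remove the very change you want to detect. Run the seasonal Kendall test on all thirty years.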